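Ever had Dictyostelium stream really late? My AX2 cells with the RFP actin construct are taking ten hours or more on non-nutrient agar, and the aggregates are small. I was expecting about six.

Ten hours is late if that's when streams first appear, though six is the early end for AX2. With small aggregates too, my best bet is the state of the cells or too low a plating density.

Use cultures kept below about 4 million cells per ml, and thaw a fresh vial if they've been growing for over a month. Harvest at 1 to 3 million per ml and wash two or three times in cold KK2, since leftover medium delays development. Plate at about 500,000 per square centimetre on 1.5% buffered agar, let them settle for 15 minutes, and remove the excess liquid. Keep them humid and dark at 22°C, checking the actual temperature.

The construct is the next suspect, because heavy expression of tagged actin or selection stress can slow cells down. Plate parental AX2 alongside yours, each at that density and twice it. If both strains are late, look at the culture conditions and agar. If only yours are, drop the antibiotic a day beforehand and choose a dimmer clone, or mix 10% labelled cells with the parent for imaging.

If you need dependable timing, shake cells in buffer at 20 million per ml for an hour, then pulse with 50 to 100 nM cAMP every six minutes for four to five hours before plating.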